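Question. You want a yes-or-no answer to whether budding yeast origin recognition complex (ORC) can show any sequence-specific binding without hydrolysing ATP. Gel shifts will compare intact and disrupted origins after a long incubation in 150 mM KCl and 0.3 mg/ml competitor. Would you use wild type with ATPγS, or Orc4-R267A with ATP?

Model answer. A mutation intended to abolish one function may damage another, which misleads when the resulting deficit is interpreted. For example, tyrosine substitutions in a bacterial kinase block phosphorylation but probably also break a subunit contact, reversing the apparent role of phosphorylation. R267A likewise loses ATP-stimulated binding in this buffer, so its weakness would overstate the need for hydrolysis.

Here, however, strength is not being asked about. The mutant's residual binding is sequence-specific, and even a faint specific band answers yes. ATPγS is slowly hydrolysed, leaving doubt after a long incubation. Use R267A with ATP, and look for a shift with the intact origin that disappears when its site is disrupted.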